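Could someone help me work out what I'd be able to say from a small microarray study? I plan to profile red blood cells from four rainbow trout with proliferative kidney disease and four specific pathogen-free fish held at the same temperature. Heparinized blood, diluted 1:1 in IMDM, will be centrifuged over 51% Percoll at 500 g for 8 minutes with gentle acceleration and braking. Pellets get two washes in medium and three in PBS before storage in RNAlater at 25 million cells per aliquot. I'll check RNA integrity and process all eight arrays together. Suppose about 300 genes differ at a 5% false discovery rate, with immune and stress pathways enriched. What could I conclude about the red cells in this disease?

Let's begin with what we need from the cells. Expression profiling needs a real transcriptome, which mature mammalian red cells largely lack. Trout red cells are nucleated and keep transcribing, so we have that, and 25 million should give ample RNA for an array. The separation needs red cells to be denser than leukocytes, which also holds: 51% Percoll is a standard cut for trout blood, leaving leukocytes at the interface and red cells in the pellet.

Could leftover leukocytes supply the immune signal? Roughly, they start at a few percent of blood cells, and the gradient should leave a few tenths of a percent or less. Even with ten times the RNA per cell, they'd contribute a few percent of the total. That could bring up some abundant leukocyte-specific transcripts, particularly if disease raises white counts, but it is unlikely to explain a broad change in 300 genes. We'd expect heavy carryover to show as a coordinated rise in lymphocyte, neutrophil or thrombocyte markers, which we can look for on the arrays themselves and against a pellet smear.

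Then we have cell age. This disease damages the kidney, where trout make blood, and often causes anaemia, so the mix of young and old red cells may shift. Young cells are richer in RNA and could account for an appreciable share of the differences. That would still be a real change in the circulating red cells, so it affects our explanation more than our finding.

We could therefore conclude that circulating red cells from diseased trout have an altered transcriptional profile, enriched for immune and stress genes, with roughly 15 or fewer of the 300 expected to be false discoveries. That is consistent with red cells taking part in the host response. It wouldn't yet show that they sense or fight the parasite, or separate responses within cells from a change in their age mix.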